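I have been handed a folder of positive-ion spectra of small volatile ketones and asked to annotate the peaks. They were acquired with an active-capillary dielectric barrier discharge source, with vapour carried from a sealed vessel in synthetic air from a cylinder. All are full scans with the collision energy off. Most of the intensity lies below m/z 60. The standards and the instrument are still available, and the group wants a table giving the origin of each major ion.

In very dry air, full scans from this source can look like collision-induced dissociation spectra of MH⁺. Protons still do most of the ionising, but they come from m/z 29, probably N₂H⁺. Subtracting the proton affinity of N₂, 494 kJ/mol, from a ketone's 810–840 leaves around 330, enough to destroy almost every parent ion. If I annotated from an electron-ionisation library or hunted for NO⁺ adducts, I would be assuming the wrong chemistry.

I will first run a blank from m/z 10, looking for 29, 30 and 32 as opposed to water clusters at 37 and 55. Next I will send three quarters of the flow through pure water and allow at least eight minutes to recover MH⁺. Fragmenting that ion near 20 V in argon gives me a reference for each dry spectrum. If the major peaks match and the radical cation at 58 is weak, I can label them as probable products of dissociative protonation.

The mechanism is only inferred, so unmatched peaks stay unassigned. My table will list dry and humid spectra separately.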